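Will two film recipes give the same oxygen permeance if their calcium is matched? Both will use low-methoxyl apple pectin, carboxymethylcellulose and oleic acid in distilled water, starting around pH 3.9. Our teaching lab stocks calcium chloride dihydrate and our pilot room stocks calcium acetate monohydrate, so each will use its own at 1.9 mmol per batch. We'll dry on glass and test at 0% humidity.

Matching one component of two reagents leaves the rest unmatched. Where the remainder differs in basicity and there is no buffer, the mixtures end up at different pH values, which matters greatly to any acidic group near its pKa.

For you, that group is pectin's carboxyl. Expect about pH 3.5 and 50% ionization with chloride, against pH 4.4 and nearly 90% with acetate. The pilot room's films may well pass less oxygen, and you could wrongly credit its equipment or technique.

Equal calcium doesn't guarantee an equal barrier. Acetate, like propionate, can outperform chloride, probably because more ionized groups mean more crosslinks, though pH hasn't been isolated as the cause. Other labs have had varying outcomes, so check by having one person cast both recipes in one room, with 279 mg of the chloride or 334 mg of the acetate. Read the pH after cooling, and compare replicates as permeance times thickness. If acetate comes out lower, use it in both rooms.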